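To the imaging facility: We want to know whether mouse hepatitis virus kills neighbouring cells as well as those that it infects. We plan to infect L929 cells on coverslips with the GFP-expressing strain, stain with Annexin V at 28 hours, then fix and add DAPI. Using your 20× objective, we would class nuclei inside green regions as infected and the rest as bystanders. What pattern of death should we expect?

Thanks for the outline. Your groups are defined by a signal that the outcome, death, can remove. Whenever that is so, the worst casualties leave their proper group, and those remaining look healthier than they should. Sensory neurons overloaded with a gene vector can, for instance, lose the stain used to count them, possibly through disrupted protein synthesis, which hides toxicity.

In your cultures, dying cells rapidly lose GFP, and by about 24 hours some syncytia are dark but still attached. You would class these as dead bystanders. Expect direct killing to be understated, and apparent bystander killing even if there is none.

We suggest mapping syncytia from the clustering of DAPI-stained nuclei, with GFP hidden. Send equally dense uninfected coverslips, so that we can choose settings that catch hand-marked syncytia without flagging ordinary crowding. Count a nucleus as infected if it lies in a syncytium or a green region. This won't identify single cells that have gone dark, so include earlier times, up to the GFP peak. At each time, report syncytia, GFP area and cell number alongside the death stain.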